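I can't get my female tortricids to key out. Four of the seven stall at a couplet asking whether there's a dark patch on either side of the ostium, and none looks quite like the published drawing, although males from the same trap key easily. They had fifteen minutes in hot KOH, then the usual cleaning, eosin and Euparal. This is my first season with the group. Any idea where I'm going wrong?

My best bet is over-clearing, since fifteen minutes in hot KOH can fade a small tortricid's weakly sclerotised patches. Compare the four with the three that pass that couplet.

- If they look glassy, close the condenser diaphragm a little and look for the patches' outlines. Next time, use 10% KOH at about 60°C, checking every two minutes, and photograph the ostium before staining, as eosin can mask natural brown.
- If the area is torn or folded, the patches may be lost or hidden. Leave sternite 7 attached, brush lightly and mount ventral side up. Check before descaling too, in case the key means dark scales.
- If it is intact and well coloured, they may be a different species from the males. Follow both leads using the signa, antrum and wings, then barcode a leg if necessary.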